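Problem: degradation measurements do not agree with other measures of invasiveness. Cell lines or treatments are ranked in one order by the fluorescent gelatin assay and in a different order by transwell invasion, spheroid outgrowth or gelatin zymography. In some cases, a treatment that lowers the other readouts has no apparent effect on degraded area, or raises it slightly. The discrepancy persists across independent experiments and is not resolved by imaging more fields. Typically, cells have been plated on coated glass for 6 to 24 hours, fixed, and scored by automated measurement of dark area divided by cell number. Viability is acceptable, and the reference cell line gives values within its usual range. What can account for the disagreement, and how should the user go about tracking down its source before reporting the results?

Most often the assays are measuring different things. Gelatin degradation reports local proteolysis, largely by MT1-MMP, whereas transwell invasion and spheroid outgrowth also depend on motility and proliferation. Zymography mainly detects secreted MMP-2 and MMP-9, including inactive proforms. A reproducible disagreement may therefore be real, but three scoring effects should be excluded first.

- Motility changes the pattern. Stationary cells digest deep holes that stop adding area, while moving cells leave faint trails that escape thresholding. Measure integrated fluorescence loss and run a 3, 6 and 16 hour time course.
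- Normalisation can mislead when treatment alters spreading, division or attachment. Match density, and report area per cell area and the percentage of degrading cells.
- Contractile cells can tear a coating that withstands control cells, and counting the gaps as digestion can hide or reverse an inhibition. Bright, bunched rims and persistence in 10 to 25 µM GM6001 point to this. Exclude tears before thresholding and report them separately. Fresh, thinner, well crosslinked coatings may reduce tearing.

Start by overlaying the masks on raw images from every condition, then run all assays with and without GM6001 under matched serum conditions. Include uncoated transwells to isolate motility, and check proliferation in the spheroids. Staining for cortactin and Tks5 helps, because longer-lived invadopodia can increase degradation while invasion falls.

If the ranking survives, report degradation and invasion as separate properties. Staining for cleaved collagen in 3D cultures can then test whether proteolysis accompanies invasion.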